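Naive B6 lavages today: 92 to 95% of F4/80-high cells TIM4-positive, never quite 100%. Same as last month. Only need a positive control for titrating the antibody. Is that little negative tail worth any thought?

No, 92 to 95% is normal for naive B6 mice, and those lavages are an excellent positive control. The tail is mostly macrophages recently derived from monocytes that haven't yet switched on TIM4. It tends to grow with age and is usually larger in males, so you shouldn't expect 100%.

For the titration:

- Pool the lavages and use the same cell number and volume as in your experiments, with Fc block and a viability dye.
- Run six to eight twofold dilutions, starting at about twice the suggested concentration and keeping F4/80 constant.
- Calculate the stain index using F4/80-high cells as the positive and lymphocytes in the same tube as the negative, then pick the lowest concentration on the plateau.

Go by separation rather than percentage positive, since adding antibody to chase the last few percent will only raise your background.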